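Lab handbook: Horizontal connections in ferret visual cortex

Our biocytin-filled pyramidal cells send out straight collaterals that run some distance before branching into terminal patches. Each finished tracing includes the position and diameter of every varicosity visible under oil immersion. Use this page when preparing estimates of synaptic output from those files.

1. Tally patches and connecting stretches separately, because varicosities on the stretches may hold mitochondria without vesicles and so inflate the estimate.
2. Multiply each tally by its own synaptic fraction, then add. For adult cat V1 superficial pyramids, these are about 1 in patches and 0.55 between them.
3. Recalibrate before reporting, since those thinly supported values may not suit ferrets or biocytin. Follow varicosities of all counted sizes, from both compartments in several cells, through serial electron microscopy. Each fraction is the number with vesicles and a postsynaptic density divided by all examined.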